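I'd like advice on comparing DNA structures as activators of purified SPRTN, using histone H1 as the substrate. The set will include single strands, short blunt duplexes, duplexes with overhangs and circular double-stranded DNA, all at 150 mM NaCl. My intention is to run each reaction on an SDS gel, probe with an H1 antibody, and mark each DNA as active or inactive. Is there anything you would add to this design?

I would add a way to see very small products. Blunt duplexes of 20 or 23 bp make SPRTN release only about 2 kDa from labelled H1's C-terminus, whereas single strands also give larger labelled fragments. An antibody could conceivably overlook the small cut if the shortened histone runs with intact H1, although this is untested.

Prepare H1 with Cy5 on a C-terminal cysteine, remove unattached dye, and purify your annealed duplexes. Digest it with no DNA, a blunt duplex and a duplex with a 3-nucleotide overhang, with inactive enzyme as a further control. Start with a Tris-Tricine gel, keep the front on it, and scan the full lanes before any staining. Read the same reactions with your antibody.

Keep the blot if it detects the blunt duplex's activity, and move to fluorescence if only the dye does. If both are negative, call that duplex inactive toward H1 here, unless the overhang also fails, in which case troubleshoot the enzyme and gel. Expect a real negative from circular duplex at this salt concentration. Across the panel, mark a DNA active whenever any product, however small, accumulates above the controls.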